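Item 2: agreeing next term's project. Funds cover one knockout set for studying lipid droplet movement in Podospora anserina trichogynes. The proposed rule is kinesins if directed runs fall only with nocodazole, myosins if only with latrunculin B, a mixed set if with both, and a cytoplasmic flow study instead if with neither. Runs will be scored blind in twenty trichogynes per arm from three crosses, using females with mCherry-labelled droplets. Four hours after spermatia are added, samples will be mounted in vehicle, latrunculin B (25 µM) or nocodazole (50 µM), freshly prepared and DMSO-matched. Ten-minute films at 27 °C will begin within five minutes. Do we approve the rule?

Blind scoring across three crosses protects against observer bias and one odd mating, while fresh, DMSO-matched solutions make degraded stocks and solvent effects unlikely explanations. Mounting four hours after adding spermatia also means the drugs cannot have prevented the trichogynes from forming. The short exposure limits general deterioration, but it leaves each drug only ten to fifteen minutes to act by the end of filming.

Nothing in the design shows that they do act in that time. Both must cross a fungal wall in a specialised hypha, and fungal tubulins vary in their sensitivity to nocodazole. The concentrations are substantial and may well suffice, but a few surviving microtubules could support plenty of runs. The vehicle films would look healthy, all three crosses would agree, and motor-driven transport would be assigned to cytoplasmic flow. Likewise, if only latrunculin worked, a mixed mechanism would be assigned to myosins. Every branch except the mixed set treats an unchanged run count as evidence that a filament is dispensable, which follows only if that filament was removed.

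A clear nocodazole response would have its own limit, because dynein also moves cargo along microtubules. That is a smaller threat to the term. Fungal organelles commonly travel in both directions, so kinesins would remain reasonable first candidates, provided nobody reads the result as excluding dynein. Latrunculin could similarly slow droplets indirectly by halting growth, but myosins would still be a defensible place to begin. These choices would at least rest on an observed effect, whereas a failed treatment could send the entire budget in the wrong direction.

Approve the rule with one condition. Mount parallel samples identically and confirm loss of microtubules and actin cables in the trichogynes themselves at the time filming would start, using live markers or immunostaining with vehicle samples for comparison. If both are lost, apply the rule as written. If either persists, lengthen the exposure or change the inhibitor until it is lost, and film that arm under the revised conditions before ordering knockouts.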